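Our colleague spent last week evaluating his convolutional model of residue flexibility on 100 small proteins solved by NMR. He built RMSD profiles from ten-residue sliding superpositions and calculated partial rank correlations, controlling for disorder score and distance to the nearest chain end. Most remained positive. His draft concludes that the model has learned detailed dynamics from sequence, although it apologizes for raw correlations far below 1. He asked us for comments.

The profiles are sound, but a model that only distinguished loops from regular structure could pass this test. An ordered loop in the middle of a chain has little predicted disorder and is far from either end, yet usually varies more than the neighboring helix.

The main analysis should be a direct contest with the ordering coil > strand > helix, taken from sequence-predicted secondary structure. He should compute tie-averaged Spearman correlations for both contestants in every protein, then report their medians, the median paired difference and a Wilcoxon signed-rank test. Only a significant lead supports added skill. The partial correlations can stay if secondary structure joins the covariates.

The apology may be unnecessary. About 0.7 is excellent for small proteins, even for methods given the structure. Scoring CABSflex runs started from one model of each ensemble would supply an upper reference for his own set.

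Finally, “detailed dynamics” overreaches. Models also diverge where restraints are scarce, so even a win would establish only that he ranks local ensemble variability better than the simple ordering.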